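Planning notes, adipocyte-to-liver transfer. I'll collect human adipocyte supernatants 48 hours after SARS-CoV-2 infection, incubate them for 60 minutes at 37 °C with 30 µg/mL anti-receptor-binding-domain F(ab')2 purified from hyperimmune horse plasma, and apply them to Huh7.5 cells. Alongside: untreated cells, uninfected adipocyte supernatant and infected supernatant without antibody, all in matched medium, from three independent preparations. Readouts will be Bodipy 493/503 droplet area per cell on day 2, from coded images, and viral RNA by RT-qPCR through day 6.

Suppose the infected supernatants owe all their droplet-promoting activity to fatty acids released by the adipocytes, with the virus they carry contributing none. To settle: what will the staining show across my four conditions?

The antibody comes from plasma, so it could carry some horse albumin, and albumin binds fatty acids. If it removed enough of them from circulation in the medium, droplets would fall and I would wrongly credit virus neutralisation.

The amounts rule this out. Even if the whole 30 µg/mL were albumin, that would be about 0.45 µM, able to hold at most roughly 3 µM fatty acid. A realistic impurity of a few percent would hold around 0.1 µM, whereas visible lipid loading generally takes tens to hundreds of micromolar. Albumin-bound fatty acid also remains available to cells. The F(ab')2 itself has no reason to bind fatty acids, and an hour at 37 °C will not appreciably degrade them.

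On day 2, untreated Huh7.5 cells should show their baseline droplet area, which will not be zero. Uninfected adipocyte supernatant should give baseline or somewhat higher values, depending on basal fatty acid release. Infected supernatant without antibody should give a larger droplet area, to the extent that infection has increased that release. Infected supernatant with F(ab')2 should give essentially the same increase, within the scatter of the three preparations.

The RT-qPCR is where the two infected conditions should separate. If the transferred virus replicates and is effectively neutralised, viral RNA will rise through day 6 without antibody and stay near or below input with it. Some RNA can remain detectable because neutralised particles still contain genomes.

The expected staining order is untreated at or below uninfected supernatant, with both infected supernatants higher and about equal. Unchanged droplets despite suppressed viral RNA would mean that lipid loading does not require infection of the liver cells.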